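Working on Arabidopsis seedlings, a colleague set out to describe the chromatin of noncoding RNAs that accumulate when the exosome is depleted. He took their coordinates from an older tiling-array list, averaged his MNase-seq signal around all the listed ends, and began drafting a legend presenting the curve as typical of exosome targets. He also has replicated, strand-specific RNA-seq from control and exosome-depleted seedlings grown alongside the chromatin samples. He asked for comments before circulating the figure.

As drafted, the figure could credit exosome targets with a feature belonging to transcripts that do not respond to depletion at all. A minority with deep nucleosome gaps is enough to make a shallow gap look general.

He should retest each entry first. After scaling RNA coverage per ten million mapped reads and averaging replicates, he should compute (depleted + 1)/(control + 1) along each locus and confirm those sustaining about a doubling or more. Well-covered failures are doubtful targets, though not necessarily stable, and sparsely covered ones are unresolved.

The revised figure should show the whole list, confirmed entries and unconfirmed entries separately, in unscaled 500 bp windows around both ends, with coding and stable noncoding genes for reference. The legend should describe the confirmed group. Any dip remaining there needs checking against adjacent genes and MNase bias, while a flat curve may reflect imprecise ends.

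The cutoff is borrowed from limited yeast evidence, so he should vary it and see whether his conclusion holds.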